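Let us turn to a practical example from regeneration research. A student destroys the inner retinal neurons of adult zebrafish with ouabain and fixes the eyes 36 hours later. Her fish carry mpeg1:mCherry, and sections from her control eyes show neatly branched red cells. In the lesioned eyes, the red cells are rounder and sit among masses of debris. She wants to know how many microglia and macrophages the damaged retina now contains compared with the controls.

What should she count? Most of you will say the red cells, and in her controls you would be right. After this injury, however, only some of the apparent macrophages are red. Perhaps newcomers are slow to switch the reporter on, or perhaps activated cells turn it down. Either way, she would underestimate the response, and her controls would give no warning.

She should label the sections with an L-plastin antibody and DAPI. Each intact nucleus wrapped in L-plastin signal counts as one cell, and mCherry has no say in that decision. Swallowed, condensed nuclei are left out. She averages three or four separated sections per fish, expressed per 100 µm along the base of the outer nuclear layer.

Next she checks identity, because L-plastin marks leukocytes generally. Mpx staining should reveal few neutrophils, and H&E should show irregular cells containing vacuoles and debris. If neutrophils are plentiful, she subtracts them.

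The evidence here comes from one lesion model, so she should measure what fraction of her own L-plastin-positive cells lack mCherry.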